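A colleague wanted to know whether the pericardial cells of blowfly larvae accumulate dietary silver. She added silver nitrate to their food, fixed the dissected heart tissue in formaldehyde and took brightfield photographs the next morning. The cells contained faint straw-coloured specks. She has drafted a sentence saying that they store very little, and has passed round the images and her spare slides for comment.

Concluding that storage is low could mistake poor contrast for scarcity. In fixed Drosophila garland cells, yellowish silver inclusions turn permanently brown under brief UV. That may not hold for blowflies, so she should test a spare slide. She should photograph it before and after about 10 seconds of mercury-lamp light through the DAPI cube, extending the exposure until any darkening stops. If the specks brown while silver-free tissue stays clear, every specimen needs that same dose before being photographed again. Even then, darkness is not an established measure of quantity.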